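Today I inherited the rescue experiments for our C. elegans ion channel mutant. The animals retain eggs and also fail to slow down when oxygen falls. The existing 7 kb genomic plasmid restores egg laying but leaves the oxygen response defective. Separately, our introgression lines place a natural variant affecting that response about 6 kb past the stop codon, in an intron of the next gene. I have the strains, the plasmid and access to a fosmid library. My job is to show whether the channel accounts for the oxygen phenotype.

I should begin by co-injecting overlapping fosmids that cover roughly 25–40 kb on both sides of the channel gene, and cut back only once I have rescue. The partial rescue and the outlying variant both suggest distant regulation. Simply extending the plasmid to the variant is tempting, but the introgressions can reveal only DNA that differs between strains. An indispensable enhancer could be identical in both and sit far upstream. One fosmid holds only about 35–40 kb, so it cannot give me both flanks.

My order of work will be as follows.

1. I will check that independent alleles share the oxygen defect and fail to complement. Otherwise I could not interpret a negative rescue.
2. I will choose clones with shared sequence so that they can recombine in the array. They must cover the entire neighboring gene, since it contains the variant. I must not shorten the upstream side just because the mapping points downstream.
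3. I will inject each at about 10 ng/µL with a fluorescent marker.
4. That same week I will make lines with each fosmid alone, the 7 kb plasmid and the marker alone, since markers can shift behavior.
5. I will keep at least three independent lines per mixture and assay each at least three times. Egg laying and slowing get separate scores, because correct expression in one tissue does not establish it in another.
6. If only the combination restores slowing, I will shorten each end in turn. I will also disrupt the channel gene in the clones, to exclude rescue by a passenger gene.
7. If everything fails, I will extend the span or try complex genomic carrier DNA before dropping the candidate.

I won't pick candidate oxygen neurons from a reporter built on the 7 kb plasmid. I should also remember that these flank sizes rest on one locus, where neither side was separately shown to be necessary. Success could reflect distant enhancers or just protection from silencing.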